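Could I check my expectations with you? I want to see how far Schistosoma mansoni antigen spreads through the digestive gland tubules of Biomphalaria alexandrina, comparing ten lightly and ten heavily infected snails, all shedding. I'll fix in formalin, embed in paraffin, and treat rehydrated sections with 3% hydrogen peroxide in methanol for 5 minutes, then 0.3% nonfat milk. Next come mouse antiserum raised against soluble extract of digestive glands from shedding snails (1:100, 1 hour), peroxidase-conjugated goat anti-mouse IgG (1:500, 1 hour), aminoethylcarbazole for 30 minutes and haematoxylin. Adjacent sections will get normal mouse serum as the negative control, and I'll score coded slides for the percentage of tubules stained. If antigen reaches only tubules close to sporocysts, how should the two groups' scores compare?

The red deposit will mark wherever there is peroxidase activity, which mostly means wherever mouse IgG has bound, so the key is what your mice were immunised against. An extract of digestive glands from shedding snails contains parasite material, but also abundant snail protein and glycan, all foreign to a mouse. Without absorption, the antiserum should contain plenty of antibodies against normal tubules. To leave your score intact, those would have to be nearly undetectable at 1:100, which is unlikely with a crude immunogen and enzyme amplification. Glycans shared by schistosomes and Biomphalaria add further cross-reactivity.

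Imagine that no parasite antigen reached any tubule. You would still expect red tubules with the antiserum and pale ones with normal mouse serum, because that mouse was never immunised against snail. Your control would therefore look reassuring while missing the problem.

Residual endogenous peroxidase after the short block, or the gland's brown pigment, could also resemble staining. These matter much less, since they would appear on the normal serum sections too and would have to be strong to obscure the red product.

With a parasite-specific antibody, local spread should give higher scores in heavily infected snails, because more tubules lie near sporocysts. With this antiserum, I expect most or all tubules to stain in both groups, giving similarly high scores that falsely suggest antigen has spread throughout the gland. Before scoring, stain uninfected B. alexandrina sections, then absorb the serum with uninfected gland extract until those are blank while sporocysts in infected sections remain positive. Alternatively, use antibody raised against parasite material, with the same uninfected control. Only then would the group comparison, ideally with each tubule's distance from the nearest sporocyst, tell you how far antigen travels.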